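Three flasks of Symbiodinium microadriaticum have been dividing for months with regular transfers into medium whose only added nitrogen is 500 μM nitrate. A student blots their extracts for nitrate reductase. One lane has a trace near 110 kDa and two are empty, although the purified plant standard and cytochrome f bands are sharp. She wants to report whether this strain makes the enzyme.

Reporting that the strain makes almost none would mistake one growth condition for the limit of its ability. A band appears only when the enzyme pool exceeds a detection threshold, and that pool follows dE/dt = synthesis − degradation − dilution by growth.

During steady growth these terms balance, often at a level near or below the threshold. Small differences then yield one trace and two blanks, even while nitrate is being assimilated. When starved cells regain nitrate, gains outrun losses and the pool rises. The procedure follows from this.

1. To prime the response, hold three exponential cultures without nitrogen for four days, then sample.
2. To trigger it, supply 500 μM nitrate, keeping separate ammonium and nitrogen-free portions as controls.
3. Because darkness and ammonium weaken it, provide about 150 μmol photons per square metre per second and keep the nitrate flasks ammonium-free.
4. Because the pool builds within hours and decays once nitrate is removed, harvest at three and six hours and extract at once.

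Compare background-corrected enzyme/cytochrome f ratios with baseline. The timings are provisional, so check that the rise repeats.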